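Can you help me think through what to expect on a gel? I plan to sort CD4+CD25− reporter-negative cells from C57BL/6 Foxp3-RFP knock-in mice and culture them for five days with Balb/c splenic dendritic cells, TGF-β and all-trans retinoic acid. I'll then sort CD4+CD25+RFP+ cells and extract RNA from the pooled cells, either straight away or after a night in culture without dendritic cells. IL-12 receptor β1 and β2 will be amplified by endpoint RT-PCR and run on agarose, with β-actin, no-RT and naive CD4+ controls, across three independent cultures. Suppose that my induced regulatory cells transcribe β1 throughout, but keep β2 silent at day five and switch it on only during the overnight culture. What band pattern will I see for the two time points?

I'm pooling RNA, so I need to ask whether cells other than the regulatory ones could supply a β2 band. RFP can outlast Foxp3 expression, and a sort might carry a percent or two of unwanted cells, which endpoint PCR could detect if pushed to high cycle numbers. To erase the contrast, though, those cells would need substantial β2 expression at day five. They have spent the same five days in TGF-β and retinoic acid, which support Foxp3 and oppose Th1 differentiation, so I would expect a trace at most. A few cells might lose Foxp3 overnight, but under the stated assumption they would only add to a signal that the regulatory cells already make. A night is also ample time for new mRNA to accumulate.

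I therefore expect a β1 band at both time points, with β2 absent or barely visible straight after sorting and clearly present after overnight culture. β-actin should appear in all the reverse-transcribed samples, and the no-RT lanes should be empty. The naive CD4+ control should show little or no β2, with β1 probably weak.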